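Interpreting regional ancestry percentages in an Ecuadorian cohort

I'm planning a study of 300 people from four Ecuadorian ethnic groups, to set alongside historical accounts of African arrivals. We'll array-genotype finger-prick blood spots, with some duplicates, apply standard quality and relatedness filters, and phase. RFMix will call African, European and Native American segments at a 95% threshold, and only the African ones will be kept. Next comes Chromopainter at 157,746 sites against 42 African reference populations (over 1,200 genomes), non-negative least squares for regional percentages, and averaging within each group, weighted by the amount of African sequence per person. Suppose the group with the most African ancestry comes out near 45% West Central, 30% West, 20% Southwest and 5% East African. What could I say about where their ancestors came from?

I first follow the sample from finger to genotype. Card additives and haem can inhibit amplification, while drying and storage can fragment DNA. These effects mainly cause failed calls or scattered errors, which the filters and duplicates should reveal. To move the percentages, they would have to create runs of alleles resembling one particular African region, and I see no plausible way for that to happen.

Next I consider what masking does besides removing non-African sequence. The 95% threshold trims boundaries and discards some short tracts, and a little European sequence could slip through and match East African references carrying Eurasian ancestry. However, admixture roughly 10 to 18 generations ago leaves tracts typically several centimorgans or longer, and this panel supplies roughly 45 markers per centimorgan. Most tracts should be called well, especially in the most African group. Leakage might matter to a 5% component, but hardly to the large ones.

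Then there is the fitting. Related populations share haplotypes, particularly after the Bantu expansions, so least squares can trade weight between them or substitute a neighbour for an unsampled source. Pooling 42 references into regions absorbs much of that exchange. I would roughly allow several percentage points, perhaps more between adjacent regions, whereas overturning the predominantly Atlantic African pattern would take tens of points moving across the continent.

I would therefore say that this group's African ancestry derives mainly from populations related to those now in West Central Africa, with substantial West and Southwest African contributions, consistent with several Atlantic slave-trade source regions. The 5% East African share is tentative and does not by itself establish arrivals from there. These are approximate shares of the African portion of their genomes, so they do not count arrivals or identify ports or ethnic groups. I would also list the populations in each region, since historians usually use West Central Africa to mean Congo and Angola.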